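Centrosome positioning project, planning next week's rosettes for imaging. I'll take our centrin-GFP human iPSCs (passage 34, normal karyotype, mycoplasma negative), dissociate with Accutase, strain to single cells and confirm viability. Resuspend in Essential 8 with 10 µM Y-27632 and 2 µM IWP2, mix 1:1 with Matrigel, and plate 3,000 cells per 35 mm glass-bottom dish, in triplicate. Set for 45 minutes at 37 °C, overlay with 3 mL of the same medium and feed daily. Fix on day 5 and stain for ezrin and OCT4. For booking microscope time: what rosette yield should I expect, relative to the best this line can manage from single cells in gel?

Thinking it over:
Yield depends on how many isolated cells survive and how many survivors polarise. Primed human cells open a lumen readily once surrounded by laminin, so I expect most losses to come early. Diluting Matrigel by half leaves roughly 4 to 5 mg/mL, which should set in 45 minutes. Some cells may sink and spread on the glass, but that would affect any version of this protocol.

Could the inhibitors cost me rosettes? Y-27632 suppresses the contraction that kills dissociated cells and is compatible with lumen opening. IWP2 blocks Wnt secretion, which primed cells don't need for self-renewal, so it should mainly limit differentiation. The centrin tag worries me little too, since the line has carried it to passage 34 with a normal karyotype, and I'm comparing the line against itself.

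The medium is harder to dismiss. I think of Essential 8 as complete because colonies thrive in it, but it was made by stripping a richer formula down, and it contains no albumin. Albumin carries lipids, binds harmful contaminants and buffers oxidative stress, all of which can matter more to a lone cell than to a colony. With 3,000 cells under 3 mL, replaced daily, mine will barely condition their surroundings. Matrigel brings some protein and growth factors, but the soluble part will wash out with feeding. ROCK inhibition addresses only one cause of death, and good viability at plating won't reveal losses over the next two days.

So I expect a yield clearly below this line's best, perhaps a third to a half of what an albumin-containing medium with cloning support would give, though results on albumin's benefit differ between labs. I'm fairly confident of the direction and much less sure of the size, since some lines clone well in Essential 8. That could still leave plenty to image, only more widely scattered. I'll run the dishes as planned and book for searching two to three times as many fields, then count cysts on day 3 while I can still adjust the booking.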